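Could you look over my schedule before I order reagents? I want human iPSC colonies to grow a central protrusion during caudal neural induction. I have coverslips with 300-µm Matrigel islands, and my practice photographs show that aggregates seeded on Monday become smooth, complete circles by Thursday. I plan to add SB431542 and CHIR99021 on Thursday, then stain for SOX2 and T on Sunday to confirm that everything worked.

Plan to start on Tuesday. By Thursday your islands are confluent, and colonies induced in that state mostly swell into domes.

1. Feed on Tuesday morning and look at the coverslips that afternoon. Begin once cells occupy at least about half of most islands, with uncovered Matrigel still visible. Ragged outlines are fine. Should the circles already be complete, seed again more lightly.
2. Give 10 µM SB431542 with 3 µM CHIR99021 in fresh medium daily for three days. Look for the center and edge to separate on day two, and for upward growth on day three.
3. Judge success from confocal side views. You want a local bell or ring standing on a flat base, whereas a dome curves across the whole colony.
4. Record your staining as a separate result. Confinement usually puts SOX2 in the middle and T at the rim even in domes, so your proposed check would pass either shape.

The ideal coverage is not well established. Try roughly 50%, 70% and 90% beside a confluent control, and choose by day-three protrusion frequency and height.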